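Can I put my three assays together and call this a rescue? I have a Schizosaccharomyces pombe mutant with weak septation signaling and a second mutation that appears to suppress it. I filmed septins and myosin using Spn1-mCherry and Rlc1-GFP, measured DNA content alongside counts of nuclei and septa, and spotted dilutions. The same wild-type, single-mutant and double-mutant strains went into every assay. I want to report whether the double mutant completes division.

Your cells are fission yeast, with one strain set used throughout, so you can combine the assays as usual. Trouble arises in W303 budding yeast, where repairing truncated BUD4 for imaging can change suppression. There, hyperactive Tem1 restores septin clearance and growth under DMA2 overexpression with either allele, but division by cytometry only with the truncation, so both need testing. Your strains have neither that truncation nor its repair. Compare septin behavior, constriction, separation and growth with your controls, and report rescued division if the double mutant constricts and separates normally.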